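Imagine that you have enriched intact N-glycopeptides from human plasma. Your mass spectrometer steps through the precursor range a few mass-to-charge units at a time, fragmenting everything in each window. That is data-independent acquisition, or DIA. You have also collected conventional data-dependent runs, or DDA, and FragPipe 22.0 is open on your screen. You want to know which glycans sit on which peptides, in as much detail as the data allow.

Now, a library can only find what was written into it. The default glyco-N-DIA workflow recognizes plenty of glycans in your DDA runs, then writes out just those with a UniMod identifier. Something approaching half of your identifications may disappear right there. Collect more runs, or search more glycans, and the unlisted ones still disappear. You can see this yourselves by asking what fraction of your identified peptide-glycan pairs reached the library.

So for discovery, search the DIA spectra directly. With windows this narrow, relatively few spectra are mixtures. But the window's center is not the precursor's exact mass, so you need an engine such as Byonic that recovers mass and charge from MS1. Allow two precursors per scan and hold each run to a 1% false discovery rate.

Would any direct route do? No. Tell MSFragger that these are DDA files and you will come away almost empty-handed. Put DIA-Umpire in front, and expect perhaps a quarter of Byonic's yield.

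Experience here is still narrow, and a confident peptide can carry a wrongly assigned glycan. Check the Y ions and the monoisotopic peak whenever a hit matters.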